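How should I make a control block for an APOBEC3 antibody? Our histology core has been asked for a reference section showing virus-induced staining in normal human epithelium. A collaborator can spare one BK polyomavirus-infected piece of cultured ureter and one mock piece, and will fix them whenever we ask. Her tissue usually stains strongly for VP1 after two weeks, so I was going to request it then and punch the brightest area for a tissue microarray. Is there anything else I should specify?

Ask her to fix both pieces at about day 21. A two-week block could be an excellent VP1 control and still be nearly blank for APOBEC3. In quiescent urothelium, viral proteins come first, and APOBEC3 becomes readily detectable only when infected cells turn lytic and are pushed out of the surface. Plenty of infected cells remain at three weeks.

Keep the pieces whole, too, because a punch can miss a focal response. Cut several levels and look for nuclear inclusions, dissolving nuclei and departing VP1-positive cells within otherwise intact epithelium. Co-label those levels for VP1 and APOBEC3, then compare infected cells, adjacent VP1-negative cells and distant cells with the mock. Expect most of your signal in the adjacent cells.

The evidence for this date is limited and qualitative, so validate the block alongside an established positive control before issuing it. If you find virus without extrusion or APOBEC3, request a later harvest from her next donor, provided the mocks stay healthy. If little epithelium survives, request an earlier one.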